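Anyone testing drug delivery through skin would assume that a weight keeps a microneedle patch in place. But under a liquid reservoir, a loosely weighted patch can rise out of the skin. Its hydrogel needles stay unswollen and deliver nothing, and that replicate makes the drug look impermeable unless someone inspects the needles afterwards.

The general point is that an attachment can fail partway through an experiment while the instrument goes on supplying believable numbers.

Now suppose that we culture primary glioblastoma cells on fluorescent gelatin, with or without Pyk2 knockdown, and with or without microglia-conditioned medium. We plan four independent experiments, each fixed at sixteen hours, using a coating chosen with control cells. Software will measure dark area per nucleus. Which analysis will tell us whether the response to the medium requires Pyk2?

You'll suggest testing the interaction in a two-way analysis of variance. But the numbers entering it depend on a film staying anchored under four different loads, and a film that slips changes what is measured. Gelatin is our patch, and the cells provide the lift. Whereas a lifted patch lowers the reading, lifted gelatin raises it. Unequal lifting could therefore create or erase our interaction.

Pyk2 knockdown can lead these cells to fold and tear the coating, probably through extra tension, and limited evidence suggests that conditioned medium can lessen the tearing. So examine raw gelatin and actin in all four groups, blind, before thresholding. Outline sharp gaps and adjoining bright wrinkles, and remove them from the background and degradation calculations. Tabulate torn area and excluded cells by group. Because exclusion may remove the most affected cells, test the interaction both with and without it.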